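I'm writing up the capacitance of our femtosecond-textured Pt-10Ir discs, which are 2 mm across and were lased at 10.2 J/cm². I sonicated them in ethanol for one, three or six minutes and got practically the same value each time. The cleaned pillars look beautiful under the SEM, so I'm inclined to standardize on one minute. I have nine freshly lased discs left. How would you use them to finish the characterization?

Clean three with a CO₂-snow jet, imaging identical pillars before and afterward. Do the same for three sonicated discs, and leave three uncleaned. The first minute of sonication can remove 5–10 µm pieces of texture and lower capacitance, which neither your plateau nor your attractive images would expose. Snow also removes pieces, up to 2–4 µm, but generally retains more capacitance and charge storage with similar stability. Cycle all nine in saline and image them again. Among treatments that change much less than the uncleaned discs, choose the best performer.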